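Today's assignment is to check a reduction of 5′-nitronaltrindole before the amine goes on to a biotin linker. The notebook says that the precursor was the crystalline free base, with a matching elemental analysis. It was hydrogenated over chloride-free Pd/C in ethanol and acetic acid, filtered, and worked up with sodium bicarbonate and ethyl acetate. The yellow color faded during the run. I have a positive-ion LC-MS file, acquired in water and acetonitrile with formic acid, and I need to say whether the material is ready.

Which side products could these conditions produce? With a nitro phenolic morphinan, hydrogenation in HCl buffer can give a chlorinated amine 34 Da above the target, and a hydrochloride starting salt would also bring in chloride. This batch began as the free base in acetic acid, and neither the catalyst nor the workup supplied chlorine. That concern does not apply, so the ordinary check for incomplete or excessive reduction is the right one.

I will begin by extracting the amine's [M+H]⁺ at 430.21 and confirming that it lines up with the main UV peak. The loss of color is encouraging, but it cannot establish identity or purity.

Next I will extract 460.19 for remaining nitro compound and 446.21 for the hydroxylamine, which lies 16 Da above the amine. Either would suggest that the reduction stopped early. If there is an appreciable amount, I will return the material to hydrogenation in the same solvent system and sample it again.

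After that I will look at 432.23 for over-reduction, such as opening of the ether bridge. The target has a small natural isotope peak near that mass, so I will look for a separate retention time or more signal than the isotope pattern allows. Real over-reduced material would call for purification now and a shorter reaction next time.

Then I will integrate the UV trace, treating the areas as approximate because the compounds may absorb differently. A proton NMR spectrum will confirm the product and reveal leftover acetic acid, which could compete in an amide coupling.

If the amine meets our usual purity limit, I will dry it, record the yield and pass it on for biotin attachment. I see no reason to change the catalyst or the acid.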